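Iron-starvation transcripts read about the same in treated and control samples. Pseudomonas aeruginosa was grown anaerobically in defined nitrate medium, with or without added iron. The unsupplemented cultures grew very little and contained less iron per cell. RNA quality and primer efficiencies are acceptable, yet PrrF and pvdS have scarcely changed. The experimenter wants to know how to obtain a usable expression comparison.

The telling detail is that these cells depend on nitrate respiration. That pathway demands much iron, and the likely, though unproven, explanation is that omission leaves cells too deprived to respond. Stunted growth and depleted iron stores are thus no evidence of induction, and stripping the medium further is unlikely to help.

Restore Fe(II) to 5 µM in metal-replete medium and restrict access to it with 10 µM calprotectin. Supply 1 mM calcium so that this protein binds metal tightly, and give controls the same medium with buffer alone. Seed unstarved cells at OD600 0.05 into oxygen-purged, stoppered glass vials, then extract RNA after roughly 8 hours at 37°C.

Success means continued growth with higher PrrF, feoB, and phuR. Both PrrF and pvdS should increase by well over tenfold. Do not judge by total cellular iron, pvdA, pyoverdine, or antR, which can all mislead here. Include znuA and mntH2, since calprotectin captures other metals too.

Reports from different groups conflict, so confirm the fix by running it beside your omission cultures.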